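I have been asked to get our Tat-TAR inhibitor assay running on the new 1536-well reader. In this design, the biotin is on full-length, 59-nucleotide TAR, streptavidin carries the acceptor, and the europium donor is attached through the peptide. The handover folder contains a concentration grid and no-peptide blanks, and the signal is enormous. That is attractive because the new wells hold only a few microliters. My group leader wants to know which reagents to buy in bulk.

Before ordering, I need to know whether an inhibitor could turn this signal off. The blanks only tell me that it requires peptide, and a basic peptide can associate with RNA well away from its proper site.

Having biotin on the RNA does not protect me. Tat-TAR detection through streptavidin can be largely nonspecific whichever partner is biotinylated, and whether streptavidin carries donor or acceptor. Clustering on its four sites might explain that, but the mechanism is unproven. The long RNA is a second concern, since it can keep much of its signal without the bulge.

My order of work will be as follows.

1. I will buy small amounts of N-terminally FLAG-tagged Tat peptide, europium anti-FLAG and a 31-nucleotide 5′-Cy5 hairpin as an alternative format.
2. For both formats, I will get bulge-deleted RNA and arginine-substituted peptide, each labeled and unlabeled, plus unlabeled wild-type partners.
3. I will measure R, the 665 nm emission divided by the 615 nm emission. Either labeled mutant should pull R toward the blank, though mutant RNA may leave some signal. Wild-type competitors should lower R, and mutant competitors should leave it alone. A format that fails is out, however bright it is.
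4. Only then will I cross-titrate the partners, starting around 50 nM each. For FLAG, I will vary antibody separately around 2.5 nM, because too much reduces the signal. Partners and compounds get 30 minutes together, then another 30 with antibody.
5. At the final well volume, I will require Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5, using uninhibited and competitor wells.

I expect to buy FLAG reagents and settle for roughly five to ten times background. Our linkers and buffer could behave differently, so the controls will decide the order.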